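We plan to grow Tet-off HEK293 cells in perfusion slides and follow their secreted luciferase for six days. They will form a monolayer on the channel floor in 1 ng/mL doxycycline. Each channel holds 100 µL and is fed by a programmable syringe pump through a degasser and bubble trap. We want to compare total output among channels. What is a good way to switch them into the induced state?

**Best answer**

Bubbles are the standard fear in channels, but your degasser and trap already address them.

What I would plan around is that your signal comes from something lightly tethered, over which you must pass a new solution. If some of it leaves, the instrument goes on reporting as though it were all there. On binding sensors, antibody fragments held by one tag can apparently be shed when antigen arrives, and the loss reads as faster unbinding. That mechanism is unknown, so the resemblance lies only in the misreading.

For you, a vigorous flush to clear the drug could strip cells, making a depleted channel look weakly induced. Adherent Tet-off 293T producers in culture stacks tend to give lower, less uniform multi-day yields after washing, probably through disturbance of the layer. From 1 ng/mL, they induce with medium changes alone. Whether that carries over to your line and tubing needs testing.

Start with no separate rinse. Load the feed line with warm, drug-free medium, replace the channel contents at your gentlest feeding rate, and repeat daily. In a pilot, set three such channels beside three flushed ones, photograph the same fields before and after the exchange, and compare onset and six-day output. Keep the plain exchange unless induction lags despite an intact layer, in which case try an additional slow medium change.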